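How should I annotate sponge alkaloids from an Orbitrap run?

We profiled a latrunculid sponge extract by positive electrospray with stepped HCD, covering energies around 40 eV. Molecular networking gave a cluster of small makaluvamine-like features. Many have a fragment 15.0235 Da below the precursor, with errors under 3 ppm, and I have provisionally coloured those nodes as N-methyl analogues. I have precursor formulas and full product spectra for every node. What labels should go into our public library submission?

Best answer: Reassign the nodes before submitting. Methyl-free pyrroloiminoquinones, including makaluvamine I, can expel •CH₃ and CH₄, apparently because the core rearranges. The expelled formula is the same as for a real methyl substituent, so Orbitrap accuracy cannot separate the two.

Check your mass bias on a known compound, then establish each node's class. Losses of HCN and CH₃NO point toward unbranched makaluvamines.

The decisive step is finding an extra CH₂, 14.0157 Da, in both the precursor and the core-retaining fragments relative to the unmethylated parent. For the protonated makaluvamine core, compare 188.0818 with 202.0975. Consider whether O-methyl, S-methyl or a leftover side-chain carbon could explain the increase.

Submit "putative N-methyl" where formula and shifted fragments agree, or where an N-methyl reference spectrum matches. Submit "putatively unmethylated" where that evidence favours a methyl-free structure, regardless of methyl loss. Leave the other nodes unassigned.

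This approach rests on mostly putative annotations from one QToF at one energy, so check that it distinguishes authentic makaluvamines I and A under your HCD settings.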